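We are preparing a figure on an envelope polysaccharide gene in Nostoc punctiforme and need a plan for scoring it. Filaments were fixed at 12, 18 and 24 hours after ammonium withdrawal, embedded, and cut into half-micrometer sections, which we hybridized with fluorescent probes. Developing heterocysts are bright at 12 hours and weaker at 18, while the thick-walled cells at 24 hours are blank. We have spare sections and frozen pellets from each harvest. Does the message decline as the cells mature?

A decline is the straightforward interpretation, and the material you already have is enough to document it.

With whole filaments permeabilized in ethanol, I would distrust that last sample. Probes must cross the heterocyst envelope in such preparations, and a recently completed one appears to block them temporarily, with labeling possible again about a day later. But you hybridized half-micrometer sections. A heterocyst is several micrometers across, so the knife has exposed its cytoplasm and the probes have no envelope to cross. Waiting for the wall to age would do nothing for access.

Proceed with normal section scoring.

1. Hybridize sections from all three harvests in one batch, and image them with fixed settings.
2. Select profiles that pass through the cytoplasm. Discard grazing cuts containing only wall.
3. Classify the profiles by morphology, and by pigment where it survived embedding, before viewing the probe signal.
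4. Measure mean fluorescence per unit of cytoplasmic area, so that large and small profiles can be compared.
5. Take background from unprobed profiles of the same stage, since heterocyst autofluorescence changes with development. Check nonspecific binding with a sense probe or, better, a mutant missing the target region.
6. Run the customary ribosomal RNA control on a neighboring section from each block to confirm that RNA survived processing.
7. Plot the proportion of positive profiles and their approximate intensity at each time. Avoid counting one cell twice in consecutive sections, and use independent cultures as replicates.
8. Support the trend with RT-qPCR on the pellets, using a lysis method that breaks heterocysts.

If those routine controls pass, write that the transcript falls below detection as the heterocysts mature. That fits a gene needed while the envelope is being built. A thin section holds only part of a cell and can miss rare molecules, so do not claim that the message is entirely absent.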